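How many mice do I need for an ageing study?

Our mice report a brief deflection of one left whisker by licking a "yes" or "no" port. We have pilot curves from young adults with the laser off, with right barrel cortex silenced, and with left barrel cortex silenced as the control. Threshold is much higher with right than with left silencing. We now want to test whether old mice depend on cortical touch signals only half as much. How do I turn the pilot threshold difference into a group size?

Best answer: A group size based on that difference could be far too small, because the difference probably overstates the sensory contribution. Silencing contralateral to the whisker can push reports toward "no", while ipsilateral silencing pushes them toward "yes". Your subtraction adds these biases together. Even against laser-off trials, the contralateral threshold shift can be several times the bilateral one.

Extend the pilot first. Interleave contralateral, ipsilateral, simultaneous bilateral, off-brain light and laser-off trials at every amplitude, including zero, with equal light per site. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) for each mouse and condition. Relative to laser-off, check that the bias term b0 and false alarms shift oppositely on the two sides and return to baseline bilaterally. Evidence for this cancellation is limited and labs disagree, so check it at both ages.

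If it holds, take half the bilateral loss in sensitivity, b1, as your target difference. Use the between-mouse standard deviation of that loss in the power calculation, and expect to need considerably more animals.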